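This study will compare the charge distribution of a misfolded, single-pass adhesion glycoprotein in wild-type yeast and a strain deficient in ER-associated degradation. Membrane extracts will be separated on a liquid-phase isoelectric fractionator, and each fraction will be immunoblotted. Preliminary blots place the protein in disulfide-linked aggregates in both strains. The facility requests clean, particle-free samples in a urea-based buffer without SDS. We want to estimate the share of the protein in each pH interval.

**Preparation.** Membranes will meet no detergent before the complete extraction buffer. In particular, we will not clean them with Triton X-100, which can enlarge anchored aggregates and make them resistant to that buffer. Clarification would then remove the target, and the fractionator would receive a possibly unrepresentative remainder.

Lysates will be precleared (800 × g, 5 minutes) and membranes collected (16,000 × g, 45 minutes, 4°C). Unwashed pellets will be mixed for one hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, starting with 0.5 mL per gram of cells. Extracts will be clarified (16,000 × g, 45 minutes, 20°C) before ampholytes are added.

**Quality control.** Support for this preparation is qualitative, so recovery will be measured in both strains. Residues will be boiled in 4% SDS with DTT and blotted alongside equal proportions of extract. Recovery equals extract signal divided by extract plus residue signal. Any proposed wash must be checked against an unwashed aliquot.

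**Outcome.** Each interval's share of the focused signal will be reported together with recovery. Poorly extracted samples will be remade from fresh membranes.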